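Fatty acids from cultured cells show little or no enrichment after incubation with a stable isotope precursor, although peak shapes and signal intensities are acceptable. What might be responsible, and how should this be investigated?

Most often, too little new fatty acid has been made to show against the existing unlabelled pool. Stored or scavenged lipid can dilute even active synthesis into the natural isotope background. Good peaks only establish that extraction and detection work. The quickest way to locate the problem is to measure enrichment in the medium tracer, cellular citrate and palmitate from the same experiment.

- If citrate is well labelled but palmitate is not, suspect a short incubation, large lipid stores or low synthesis. Label for 24 to 72 hours and calculate the amount of labelled product using an internal standard. If enrichment stays within the scatter of unlabelled controls, report it as below detection and calculate only an upper bound. Serum lipids and confluence both suppress synthesis, so try subconfluent cells in delipidated serum, remembering that this changes their physiology.

- If citrate is poorly labelled, the tracer is probably diluted or poorly used. Replace the unlabelled nutrient completely, use dialysed serum and check that the tracer is not exhausted. Typical concentrations are 10 to 25 mM uniformly labelled glucose or 0.5 to 1 mM acetate. Hypoxic cells may favour glutamine or acetate, and acetate can label lipids without labelling citrate much.

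- If blanks contain substantial palmitate and stearate, contamination is diluting the label. Use solvent-rinsed glass with PTFE-lined caps, and wash serum off the cells before extraction.

- If the raw spectra show heavy ions that the results omit, the processing is at fault. Record the full molecular ion envelope, m/z 270 to 286 for methyl palmitate, since highly enriched precursor puts label well beyond M+2. Check natural abundance correction and detector saturation against an unlabelled sample.

Judge synthesis by palmitate, because mammalian cells cannot make linoleate or alpha-linolenate, and these should remain unlabelled.

For the next attempt, run a 6, 24 and 48 hour time course with unlabelled cells, a process blank and a lipogenic line such as HepG2. If that line also fails, the fault lies in the tracer or method. If only your cells fail, try 5% deuterated water, which labels new fatty acids whatever the carbon source. A large pool can hide this label too, so before concluding that synthesis is negligible, try 14C-acetate, which has almost no natural background. Separate fatty acids from sterols by thin-layer chromatography before counting, since acetate labels both.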